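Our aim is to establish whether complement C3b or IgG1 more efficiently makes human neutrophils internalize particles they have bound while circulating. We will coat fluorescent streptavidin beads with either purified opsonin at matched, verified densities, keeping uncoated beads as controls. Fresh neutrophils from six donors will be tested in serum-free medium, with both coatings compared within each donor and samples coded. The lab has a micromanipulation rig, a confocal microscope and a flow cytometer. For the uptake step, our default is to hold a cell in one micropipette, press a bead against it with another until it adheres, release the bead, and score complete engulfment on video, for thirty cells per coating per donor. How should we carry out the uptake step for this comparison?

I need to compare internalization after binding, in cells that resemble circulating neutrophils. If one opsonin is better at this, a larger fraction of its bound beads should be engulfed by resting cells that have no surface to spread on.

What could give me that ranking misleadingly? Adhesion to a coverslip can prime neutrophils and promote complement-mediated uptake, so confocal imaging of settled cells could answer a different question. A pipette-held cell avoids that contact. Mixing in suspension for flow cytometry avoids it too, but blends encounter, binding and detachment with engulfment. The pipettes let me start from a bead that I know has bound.

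But I would have made that bond myself, and I need to ask whether making it also helps trigger engulfment. A circulating cell gets a brief encounter, while mine would have a bead held against it until it responded by adhering. If the opsonins differ mainly in getting uptake started, I might help the weaker one past the very step I want to measure.

I couldn't predict the outcome from mechanics alone. What experiments have found, on limited evidence so far, is that pipette-fed neutrophils take up either kind of bead readily, while freely suspended ones leave many C3b beads stuck outside and ingest most bound IgG beads. The imposed contact may be why, though that isn't settled.

So I'll let cells and beads meet by shaking at 37°C, at about ten beads per cell for 20 minutes, then stop them on ice. To untangle binding from engulfment, I'll label the bead surface with a quenchable dye and run each sample through the cytometer with and without quencher. The ratio of background-corrected mean signals gives my internalized fraction, paired by donor. I'll check that free beads go dark, and examine a few fixed samples by confocal microscopy to see whether quenchable signal corresponds to beads left outside.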